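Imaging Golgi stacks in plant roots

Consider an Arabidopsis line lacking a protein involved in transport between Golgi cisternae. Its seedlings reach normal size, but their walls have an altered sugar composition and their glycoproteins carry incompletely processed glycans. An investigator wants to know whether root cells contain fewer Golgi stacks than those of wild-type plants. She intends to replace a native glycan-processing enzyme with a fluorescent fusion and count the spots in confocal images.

A count of fluorescent spots records only those compartments that contain enough marker to be seen. Golgi enzymes maintain their position through retrograde transport, so a trafficking mutant can lose the label while keeping the organelle. Replacing an enzyme with a fusion adds a separate hazard. A slight loss of activity, harmless in the wild type, may be intolerable where glycosylation is already compromised. Normal seedling size excludes neither problem.

The investigator should therefore list the affected processes and reject markers that take part in them, here glycan-processing enzymes, wall polysaccharide synthases and the transporters that feed them. From the remaining Golgi proteins, she should favor one whose fusion already works in this line. The same logic favors Yol107w over Anp1 and Mnn9 in yeast lacking Ecm9. Support is limited to that single mutant, and a plant marker needs its own validation.

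She should introduce the candidate into both genotypes beside a known tolerated fusion, confirm its compartment in wild-type roots, and measure whole-cell and spot fluorescence before counting. Complementation should then reverse any difference.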